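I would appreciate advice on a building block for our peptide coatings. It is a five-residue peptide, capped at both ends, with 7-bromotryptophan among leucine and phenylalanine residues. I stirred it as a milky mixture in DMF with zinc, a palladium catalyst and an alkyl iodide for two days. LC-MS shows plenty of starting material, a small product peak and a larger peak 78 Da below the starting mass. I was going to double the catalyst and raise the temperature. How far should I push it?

The milky mixture is the clue, especially if it looked that way before the zinc went in. Your peptide probably never dissolved properly. In these Negishi couplings, that goes with leftover bromide and with debromination, which explains your lighter peak. You cannot count on more catalyst or heat to correct it, so repeat the reaction in a better solvent.

Begin by stirring the peptide alone in 3:2 DMF/DMSO at reaction concentration and seeing whether it clears. Keep DMF in the majority. DMSO supplies the dissolving power, but on its own it generally couples less well than the mixture. If stocks permit, try 3:1 alongside, and do not reject it merely for a slight haze. Experience with these mixtures is narrow and comes from the 6-bromo isomer. Your 7-bromo compound is likely to be less reactive, so let small trials decide.

Next, activate the zinc with about four minutes of stirring in 2% aqueous HCl, followed by rapid washes with water, ethanol, acetone and dry ether. Give it one hour under vacuum at 100 °C, store it under argon, and dry it for another 30 minutes just before the reaction.

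Degas the peptide in the anhydrous mixture with argon for half an hour. Charge an argon-filled vial with zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%), then add solvent, iodide (four equivalents) and peptide, in that order. After a five-minute purge, seal it and stir vigorously for 24–48 hours at 40 °C.

Measure all three peptide peaks at 220 nm, since disappearance of bromide alone can flatter a bad reaction. Good couplings reach 80–90% product with debromination below 10%, though your isomer may fall short. A large gap calls for rechecking solubility and moisture. Finally, cool, spin down the solids, isolate the product by reversed-phase HPLC and examine it by NMR.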